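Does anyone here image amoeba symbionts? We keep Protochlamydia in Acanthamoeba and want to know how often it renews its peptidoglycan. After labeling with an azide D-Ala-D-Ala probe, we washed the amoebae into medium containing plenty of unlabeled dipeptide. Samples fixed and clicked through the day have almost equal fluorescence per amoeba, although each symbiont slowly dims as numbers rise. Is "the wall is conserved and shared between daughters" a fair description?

It might be, but a wall that is constantly destroyed and relabeled looks identical. Washed cells can retain usable probe, and unlabeled dipeptide does not reliably outcompete it.

To tell the two apart, stop incorporation reversibly during the chase. Try 125 µM MP265, first checking that it abolishes labeling when supplied alongside the probe. That check matters because the evidence comes from *Chlamydia*, and your symbiont may behave differently.

Run drug, vehicle and competitor wells side by side, sampling at 0, 5, 15, 30, 45 and 60 minutes, then hourly. Also rinse the drug out of some wells at one hour and sample 30 and 60 minutes afterward. Signal that fades under the drug and reappears without fresh probe shows that an internal supply was masking loss.

Fitting A·exp(−kt) + C to background-corrected totals per drug-treated amoeba gives a half-life of ln(2)/k, which applies to arrested synthesis. Back it up with a counterstain, a viability test and another inhibitor. If the label stays put under a proven block, your description is reasonable.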